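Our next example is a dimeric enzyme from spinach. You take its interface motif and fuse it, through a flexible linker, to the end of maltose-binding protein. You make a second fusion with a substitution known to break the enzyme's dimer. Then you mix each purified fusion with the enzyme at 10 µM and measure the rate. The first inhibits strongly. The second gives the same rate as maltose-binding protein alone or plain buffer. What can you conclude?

Start by asking which molecule carries the tail. If it were the enzyme itself, the motif would be held next to its binding site, and that high local concentration could keep even a point mutant inhibitory. You would then want a scrambled control.

Here it rides on a separate carrier, so nothing concentrates it beside the enzyme. The point mutant is an ordinary negative control, and it has behaved as one. Go ahead and conclude that inhibition comes from the motif and depends on the residue you changed.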